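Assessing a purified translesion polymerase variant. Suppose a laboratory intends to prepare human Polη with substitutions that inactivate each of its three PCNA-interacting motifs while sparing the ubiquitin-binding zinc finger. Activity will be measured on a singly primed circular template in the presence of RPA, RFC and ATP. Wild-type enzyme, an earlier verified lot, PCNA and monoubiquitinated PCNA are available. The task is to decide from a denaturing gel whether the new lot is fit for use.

Loss of clamp binding might seem to imply indifference to the clamp. In fact, this variant extends less with either form of PCNA than with none. Its zinc finger yields net stimulation only when at least one interacting motif, or PIP box, survives.

Assay variant and wild type together at 0.25, 0.5 and 1 nM, each with no clamp, PCNA and monoubiquitinated PCNA. Suitable reactions contain 1.3 nM template, 364 nM RPA, 10.4 nM RFC, 20 nM clamp trimer where included, 50 mM NaCl, 10 mM magnesium chloride, 1 mM ATP and 0.1 mM of each dNTP. Incubate at pH 7.5 and 30°C for 10 minutes.

Confirm first that wild type is stimulated, and troubleshoot the assay otherwise. Then compare the variant's clamp-free activity with the verified lot, ensuring that there is enough signal to reveal a decline. Finally, read its clamp lanes against its own clamp-free lane. A flat or rising response calls for verification of identity and conditions. Normal basal activity with a decline under both clamps is expected, and the lot should be retained.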